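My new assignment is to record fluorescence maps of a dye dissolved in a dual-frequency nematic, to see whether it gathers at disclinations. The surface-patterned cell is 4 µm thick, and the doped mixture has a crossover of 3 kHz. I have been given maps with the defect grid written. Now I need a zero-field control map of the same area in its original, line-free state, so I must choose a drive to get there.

My control is only useful if the lines stay gone. Simply applying a low frequency could let pieces of grid return during the exposure. I will therefore sweep from 9 kHz to 1 kHz at around 8 Vrms, taking tens of seconds, so the fluctuations around crossover can break up the network. Then I will hold until the director is mostly vertical and no lines remain, and turn off. I cannot assume this works in our doped mixture, so I will check the relaxed area without polarizers before mapping, and slow the sweep if necessary.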